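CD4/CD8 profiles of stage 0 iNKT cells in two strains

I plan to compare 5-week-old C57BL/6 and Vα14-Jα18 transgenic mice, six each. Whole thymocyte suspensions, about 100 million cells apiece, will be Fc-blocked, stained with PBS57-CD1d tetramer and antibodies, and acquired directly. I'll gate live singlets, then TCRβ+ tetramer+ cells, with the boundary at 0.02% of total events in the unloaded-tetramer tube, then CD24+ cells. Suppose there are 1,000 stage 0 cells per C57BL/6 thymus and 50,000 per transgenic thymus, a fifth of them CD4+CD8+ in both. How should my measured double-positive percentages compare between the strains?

I'll start by comparing the size of the target with the background the gate admits. Among 100 million thymocytes, 1,000 stage 0 cells make up 0.001%, and 50,000 make up 0.05%. A boundary that leaves 0.02% of unloaded-tetramer events inside the gate admits about 20,000 background events per thymus. That is twenty times the real C57BL/6 population and 40% of the transgenic one.

Would the later gating remove them? Live singlet and TCRβ gating help, but if the 0.02% is counted in the final TCRβ+ tetramer+ gate, that help is already included. CD24 does little, because most thymocytes are CD24-high. It removes the mature iNKT cells while retaining ordinary immature cells, many of which are double-positive. Background would need to fall to a few hundred events or fewer to be minor in C57BL/6, which means roughly a hundredfold reduction.

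For a rough estimate, I'll assume that nearly all the background is CD24+ and 80% is double-positive. C57BL/6 then gives 16,200 double-positive events out of 21,000, or about 77%. The transgenic gives 26,000 out of 70,000, or about 37%. A strict TCRβ gate or altered transgenic thymus composition could lower those figures, but even background that is only half double-positive gives about 49% and 29%. Acquiring more events would leave these ratios unchanged.

So I expect C57BL/6 to look considerably more double-positive than the transgenic, perhaps by twofold, with both above the true 20%. The apparent strain difference would come from unequal dilution of contaminants. I would enrich magnetically with tetramer, require binding of the same loaded tetramer in two colours, add a dump channel, and confirm stage 0 identity with CD69 and Egr2. Before comparing percentages, I would run Jα18-deficient or CD1d-deficient thymus through the whole procedure to verify that background is well below the C57BL/6 stage 0 yield.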